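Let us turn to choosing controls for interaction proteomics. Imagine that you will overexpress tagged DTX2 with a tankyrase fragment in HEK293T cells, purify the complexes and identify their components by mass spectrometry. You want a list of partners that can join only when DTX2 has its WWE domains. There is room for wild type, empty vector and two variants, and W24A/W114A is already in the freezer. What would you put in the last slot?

Choose residues 176-622, removing only the WWE domains. In these cells, that overexpressed deletion binds and monoubiquitylates the tankyrase fragment, although the point mutant binds less and induces no modification, and the bare core does not bind. Losing a partner with either of those therefore cannot establish a WWE requirement.

Match soluble bait levels and compare enrichment over empty vector. Where the deletion retains a partner, the remainder suffices in this assay, though intact DTX2 may still use the domains. Shortlist only partners that the deletion loses, once you have confirmed that it folds.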